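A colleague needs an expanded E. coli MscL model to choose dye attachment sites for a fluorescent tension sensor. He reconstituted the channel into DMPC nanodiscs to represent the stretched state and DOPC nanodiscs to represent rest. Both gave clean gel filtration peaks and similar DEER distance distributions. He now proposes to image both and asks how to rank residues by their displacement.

Hold off on ranking, because both samples are probably closed. DMPC forms thin bulk bilayers, but that does not make it expand MscL in a disc, so apparent displacements would mostly be noise. Remake the stretched sample with long-chain DSPC, incubating at room temperature and extracting detergent at 4 °C, well under its 55 °C transition. Image it once DEER shows a reproducible shift from the DOPC sample. Then choose sites on helices that move, and test the sensor under real tension, since this expanded state may be only partly open.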